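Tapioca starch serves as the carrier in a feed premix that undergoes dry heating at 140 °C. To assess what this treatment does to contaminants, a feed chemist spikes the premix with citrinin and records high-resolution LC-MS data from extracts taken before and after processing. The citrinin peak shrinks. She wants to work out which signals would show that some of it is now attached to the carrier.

Both degradation and attachment shrink that peak, so only conjugates demonstrate binding. Methyl glucoside can consume citrinin without revealing any, so heat the toxin with starch itself. Because the polymer is too large to measure, cut it with α-amylase before LC-MS.

Attachment eliminates water, and the products mainly observed have also lost CO₂. Citrinin plus glucose, after both losses and protonation, therefore gives:

250.0841 + 180.0634 − 18.0106 − 43.9898 + 1.0073 = 369.1544.

Each additional glucose adds 162.0528. These assignments remain provisional, so compare against each ingredient heated and digested separately.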